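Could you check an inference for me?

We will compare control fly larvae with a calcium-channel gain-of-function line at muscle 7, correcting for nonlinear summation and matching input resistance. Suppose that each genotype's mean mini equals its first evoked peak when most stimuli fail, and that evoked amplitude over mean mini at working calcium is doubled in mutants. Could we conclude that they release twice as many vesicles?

You are using one event to represent one unit, which undercounts whenever units travel together. Yeast cells that fail to separate, for example, yield one colony per clump.

For that to mislead you, the average mini must exceed a single vesicle's response. At some hyperexcitable synapses it does, probably through multivesicular release, even after tetrodotoxin or calcium removal abolishes giant events.

But your minis would equal the first evoked peak under conditions where most successes are single vesicles. That agreement, in each genotype, is what justifies the ordinary ratio. Divide each corrected evoked response by that cell's mean mini, and report that mutants release about twice as many vesicles per stimulus.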